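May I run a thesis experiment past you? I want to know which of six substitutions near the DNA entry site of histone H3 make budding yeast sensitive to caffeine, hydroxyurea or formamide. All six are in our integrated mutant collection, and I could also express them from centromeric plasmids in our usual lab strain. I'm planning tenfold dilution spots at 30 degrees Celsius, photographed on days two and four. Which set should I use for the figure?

Make a freshly integrated set. With some histone alleles, your two options yield different figures. Moving to a plasmid in a new host is known to erase strong caffeine and hydroxyurea sensitivity for one allele, possibly more, and it worsens growth of several on formamide and ordinary rich medium. Whether the collection or the plasmid is nearer the real effect has yet to be worked out, and repeating spots from one stock would only reproduce its peculiarities.

Begin with a strain you have verified as haploid, with HHT2-HHF2 replaced by a selectable marker. In seven parallel transformations, target your six mutant cassettes and a wild-type cassette to that site, using a second marker. Keep several independent transformants from each that have exchanged markers, and confirm the insertion by flanking PCR. Cross in the HHT1-HHF1 deletion so that the other locus no longer supplies normal H3, and sequence the cassette in the finished strains.

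Run your dilution series with the wild-type integrant on every plate. Include drug-free medium, because a new integrant can be slow even when its library equivalent is not. Then cross each mutant to a matched partner also lacking HHT1-HHF1, and test whether the sensitive spores are the ones carrying the substitution.

Should you want to save a collection strain from rebuilding, cross it first to a known haploid of its own background, missing the same H3-H4 locus. Pull about 10 to 20 tetrads, with a control cross beside them, and spot segregants with and without the mutation. Those segregants are usable if viability is normal and sensitivity goes with the marked allele. Death of most spores irrespective of genotype, or sensitivity that fails to track the allele, sends you back to integration.

With only six alleles, I would rebuild them all and photograph those strains for the thesis.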